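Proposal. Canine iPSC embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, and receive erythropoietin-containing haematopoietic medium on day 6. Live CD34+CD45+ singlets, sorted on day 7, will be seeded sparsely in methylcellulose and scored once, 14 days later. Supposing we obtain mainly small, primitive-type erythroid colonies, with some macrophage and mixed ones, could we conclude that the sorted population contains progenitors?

Review. Carried-over clumps can masquerade as colonies, but sorting singlets addresses that.

I also considered the fortnight without observations. Long waits mislead when the thing being measured disappears in the meantime. In these attached cultures, double-positive cells emerge around days 6–7 and, for unknown reasons, can be gone by day 9 despite growing numbers of floating cells. A late harvest would therefore lose them.

Here, though, the cells are taken on day 7, inside that window. The wait belongs to the colony assay, where progenitors are recognised by their accumulated descendants and need not keep their original markers. Fourteen days is the normal scoring time.

The conclusion would be sound. Keep the day 7 sort and the single colony count, and describe the cells as primitive-like progenitors, since this result would not establish definitive stem cells.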